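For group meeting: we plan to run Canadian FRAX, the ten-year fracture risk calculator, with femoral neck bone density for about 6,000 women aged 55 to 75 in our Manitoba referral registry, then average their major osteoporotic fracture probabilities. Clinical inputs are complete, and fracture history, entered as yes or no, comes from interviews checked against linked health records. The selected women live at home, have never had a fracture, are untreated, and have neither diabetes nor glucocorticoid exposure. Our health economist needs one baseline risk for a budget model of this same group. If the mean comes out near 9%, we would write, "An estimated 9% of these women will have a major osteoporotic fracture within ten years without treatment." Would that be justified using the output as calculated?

The proposed sentence turns an average of individual probabilities into a proportion of women. That step is valid, since the probabilities sum to the expected number of women who fracture, about 540 of 6,000. What matters is whether they describe the right outcome in the right population.

Death is the first concern, because some of these women will die within ten years. FRAX already incorporates competing mortality, so its output is the probability of actually sustaining a fracture, and a further adjustment would count death twice. The outcome is at least one hip, clinical spine, forearm or humerus fracture, which matches the wording.

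A yes-or-no fracture history could matter more, as it hides the extra risk from recent or multiple fractures. However, these women have had none, and their interviews were checked against records. Diabetes and glucocorticoid dose, which FRAX also captures imperfectly, are excluded. Living at home removes the mismatch expected in institutional residents, whose falls and mortality differ markedly from the general population's.

Referral could select women at higher risk, but the main reasons for referral, including age, low weight, family history and low bone density, enter the calculation. Unrecorded falls or unusually low spine density will shift individual risks, but would have to be strongly concentrated in this group to move its mean substantially. The model is calibrated to Canada, and the budget concerns these same women, so there is no extrapolation to an unreferred population.

Finally, some women will start treatment later. That could lower the fracture proportion eventually observed, but the economist needs an untreated baseline, and the sentence says so. "Estimated" also makes clear that this is a prediction.

I find no mismatch that warrants a correction. If the mean is near 9%, the sentence is justified using the output as calculated, and the analysis should go ahead as planned.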